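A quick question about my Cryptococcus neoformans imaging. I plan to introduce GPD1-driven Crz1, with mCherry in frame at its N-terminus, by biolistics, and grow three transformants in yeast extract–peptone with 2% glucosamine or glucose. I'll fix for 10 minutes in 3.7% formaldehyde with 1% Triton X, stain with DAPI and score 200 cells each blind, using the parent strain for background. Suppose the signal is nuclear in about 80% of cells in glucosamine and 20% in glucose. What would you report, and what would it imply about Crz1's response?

Could the tag be misleading us? It might weaken Crz1's transcriptional activity, but you're measuring location, and a fusion with broken trafficking would tend to sit in one compartment regardless of sugar. Yours shifts, with the same tag, promoter and fixation in both media, so the tag is an implausible explanation. GPD1-driven expression also makes a change in location easy to separate from native promoter regulation, and fourfold is far beyond counting error with 200 cells.

I'd report that mCherry–Crz1 is nuclear in about 80% of cells in glucosamine versus 20% in glucose, giving each transformant's values. Glucosamine promotes nuclear accumulation of Crz1, consistent with activation of the calcineurin–Crz1 pathway.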